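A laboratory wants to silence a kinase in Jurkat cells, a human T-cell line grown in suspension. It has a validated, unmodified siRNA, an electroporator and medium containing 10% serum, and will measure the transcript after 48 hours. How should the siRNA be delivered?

The usual method, a pulse followed by fresh medium, ends exposure early. That is costly wherever the recipient would have kept taking up useful reagent. Newly transformed schistosome larvae can be such recipients, probably because they swallow long dsRNA. Soaking gives them over 75% knockdown, whereas pulsing and washing gives 0–15% in the gut and about half in the tegument. Results are mixed, and worm laboratories should check their own.

The loss requires a working route in from the medium. Jurkat cells have no gut, and naked, unmodified siRNA does not reach their cytoplasm in useful amounts unaided.

Electroporate with settings established for the line, transfer to fresh medium, and measure knockdown against a non-targeting siRNA as usual. No soak is needed.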